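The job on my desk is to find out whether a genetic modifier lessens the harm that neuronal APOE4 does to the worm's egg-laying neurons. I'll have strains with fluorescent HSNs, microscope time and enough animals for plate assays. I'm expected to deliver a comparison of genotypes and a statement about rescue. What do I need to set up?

The main decision is what counts as harm. Soma size and brightness are tempting, but a modifier can change them by itself. Loss of ptl-1 does, without any increase in internal hatching, or bagging.

I want the route of the axon between soma and vulva. I might have written off kinks there as guidance errors, yet nearly all axons project properly at L4, and any excess is slight on adult day 1. By day 3, APOE4 nearly triples their frequency relative to controls.

First, I need four strains: control, modifier alone, APOE4 alone and both together. Every imaging group gets FUdR from mid-to-late L4, as a precaution against larvae distorting the anatomy.

Next, I'll image day 3 adults, about 80–100 per genotype, rejecting any that aren't strictly on their sides. Someone else will mask the names.

Then I'll classify paths. Two segments forming a right angle are fine, and so is one heading ventrally. A further turn of around 90°, an atypical slant of around 45° or an anterior hook counts as abnormal even without a break. I'll run a chi-squared test and use path length as backup.

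On a separate pass, I'll record blebbing, beading and missing processes or cells. These also appear by day 3 and track bagging. Since APOE4 dims GFP, an invisible neuron may still be present, so I need independent confirmation. I'll try DIC optics first.

Last, I'll score bagging in unsterilized worms of all four genotypes. Path is known to follow rescue by ptl-1 deletion, but that isn't established for other modifiers, so both imaging scores need checking in my strains.

I'll describe the bends as an age-related change in shape, since they don't demonstrate cell death. I'll cite a score as evidence of rescue only if its ranking matches bagging, with the modifier-only strain included.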